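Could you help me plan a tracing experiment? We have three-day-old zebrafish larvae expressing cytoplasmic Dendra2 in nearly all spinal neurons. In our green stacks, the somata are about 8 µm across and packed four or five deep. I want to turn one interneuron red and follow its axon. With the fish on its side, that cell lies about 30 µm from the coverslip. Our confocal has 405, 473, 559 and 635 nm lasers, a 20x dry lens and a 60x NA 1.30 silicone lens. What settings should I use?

Use primed conversion, with 473 and 635 nm light together. The 405 nm laser converts Dendra2 along its illumination cone even at low power, so you would also mark neurons above and below yours.

Blue light creates an intermediate that lasts milliseconds, and red light converts it. Needing both beams probably explains why conversion concentrates at their shared focus. With visible red light and a high numerical aperture, you need no beam-separating optics.

1. Use the NA 1.30 lens. This choice matters greatly, because the converted zone becomes roughly three times as thick near NA 1.05.
2. Mount the larva against the coverslip. Expect a zone about 4 µm thick at 20 µm depth and about 8 µm thick at 50 µm.
3. Measure power at the sample. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW, a ratio near 1:500.
4. Select the fastest scan, about 2 µs per pixel, since slower scanning widens the zone.
5. Focus on the soma's center and draw a circle 4–5 µm across, inside its borders. Scan with both lasers on simultaneously for several seconds to a minute, checking red fluorescence with 559 nm excitation between bouts.
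6. If the cell is faint, scan longer or repeat after half an hour. Do not raise the blue power, which bleaches Dendra2.
7. Take a z-stack and inspect side views to confirm that only your interneuron is red. Use spare larvae to find the shortest exposure detectable on your final imaging setup.
8. Wait 2–4 hours for red protein to fill the neurites, and then trace the axon.

These thicknesses are estimates from protein gels, and evidence in living tissue is limited to example neurons. Check the side views in every fish, and assess cell health before any functional work.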